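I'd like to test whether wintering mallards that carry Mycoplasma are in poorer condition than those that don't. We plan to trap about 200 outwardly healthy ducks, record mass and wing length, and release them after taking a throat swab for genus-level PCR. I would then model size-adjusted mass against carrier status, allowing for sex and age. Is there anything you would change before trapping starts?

Check your swab site first, because carriers misclassified as negative could hide a real difference in condition. Throat swabs overlook nearly all cloacally detected carriers in hunted white-fronted and taiga bean geese. If that comes from mycoplasmas favouring the cloaca, live mallards might be similar. Swab throat and cloaca in your first 15–20 ducks, run the same controlled PCR, and count birds positive at only one site. Use the cloaca alone if it finds carriers and the throat adds few or none. Otherwise, keep both and score either positive as detected carriage in your model.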